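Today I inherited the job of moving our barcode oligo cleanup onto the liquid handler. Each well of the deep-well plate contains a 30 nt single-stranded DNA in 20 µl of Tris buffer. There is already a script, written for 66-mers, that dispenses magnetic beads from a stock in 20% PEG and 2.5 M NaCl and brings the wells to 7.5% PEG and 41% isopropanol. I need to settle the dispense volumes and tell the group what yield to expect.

That script would send nearly all my barcodes to waste. Bead binding falls steeply with decreasing length, and a 30-mer needs about 53% isopropanol just for half recovery. I will program 54.5%, holding PEG at 7.5%. The total per well is 20/(0.625 − 0.545) = 250 µl, of which 37.5% is bead suspension. That means 93.75 µl of beads and 136.25 µl of isopropanol. I expect a little over half back. Since small dispensing errors matter, I will measure recovery by fluorometry in a few wells first.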